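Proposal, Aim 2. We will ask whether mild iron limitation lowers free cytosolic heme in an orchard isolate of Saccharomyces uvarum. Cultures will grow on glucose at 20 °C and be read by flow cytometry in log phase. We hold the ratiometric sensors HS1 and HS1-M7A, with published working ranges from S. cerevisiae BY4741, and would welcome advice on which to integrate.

Review. Your only guide to normal is a single, long-domesticated stock. Such stocks have quirks unrelated to the reasons for adopting them, and these slip unnoticed into our baselines. A kinase substrate made in E. coli, for instance, can arrive already phosphorylated, probably by the host, and the added kinase gets the credit.

BY4741 has a relevant quirk: a transposon partly disables its transcription factor Hap1. If your isolate has less free heme as a result of lacking that defect, the customary M7A could start empty, and you would wrongly conclude that iron makes no difference.

In S. cerevisiae, M7A's familiar 20–50% occupancy depends on defective HAP1. Healthy W303, with functional Hap1, usually leaves M7A nearly empty and fills the tighter-binding HS1 to about 70%. For S. uvarum this is only a suspicion, so read both sensors in untreated cells before integrating either. Calibrate each in your isolate, taking empty from heme-depleted cells and full from permeabilized, hemin-saturated cells. Keep the sensor whose room to fall most clearly exceeds replicate noise, which should be HS1 if your yeast resembles W303.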